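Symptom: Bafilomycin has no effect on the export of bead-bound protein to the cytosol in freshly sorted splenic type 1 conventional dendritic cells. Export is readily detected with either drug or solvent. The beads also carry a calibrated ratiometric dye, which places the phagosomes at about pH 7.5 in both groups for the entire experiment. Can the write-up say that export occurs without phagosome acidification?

Yes, it can. Caution is needed when phagosomes might still acidify slightly under bafilomycin, as can happen even at 0.5 µM. A null result then argues only against a need for strong acidification, pending pH measurement and a second neutraliser such as ammonium chloride. Results on this are mixed across labs, so consult your own pH record. Yours shows that the compartments never became acidic, yet cargo escaped. State the conclusion as planned for this cargo and these primary cells, and present the dye readings with it.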